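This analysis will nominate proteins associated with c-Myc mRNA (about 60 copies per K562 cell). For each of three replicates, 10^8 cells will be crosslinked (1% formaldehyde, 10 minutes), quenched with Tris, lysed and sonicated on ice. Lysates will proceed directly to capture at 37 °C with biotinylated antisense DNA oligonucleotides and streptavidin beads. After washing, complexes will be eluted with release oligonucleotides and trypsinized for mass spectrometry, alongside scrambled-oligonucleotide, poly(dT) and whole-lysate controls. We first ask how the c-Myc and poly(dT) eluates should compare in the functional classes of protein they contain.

I start from what each probe pulls down. Poly(dT) samples polyadenylated RNA generally, and c-Myc is one such message, spliced, exported, translated and degraded by largely shared machinery. Formaldehyde also traps indirect partners, including ribosomes, in both.

Could scarcity spoil the comparison? Sixty copies in 10^8 cells is about 10 fmol, so a 50 kDa protein bound once per message gives at most 0.5 ng. That is detectable, but I expect low-occupancy partners to be missed and background to be appreciable. Oligonucleotide release leaves much bead-bound material behind, and the scrambled control helps identify the rest, so this should limit depth more than change the leading classes.

I also wonder about sonication, since fragmentation biases poly(dT) towards 3′ ends and c-Myc capture towards the probe sites. That could shift individual proteins, but would hardly remove whole classes from crosslinked complexes.

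I therefore expect broadly similar functional profiles, both enriched over whole lysate for RNA binding, splicing and processing, translation and mRNA stability. The poly(dT) list should be much longer, with the c-Myc list largely overlapping it. I would seek c-Myc specificity in individual proteins enriched over scrambled and over-represented relative to poly(dT), after allowing for their very different yields.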